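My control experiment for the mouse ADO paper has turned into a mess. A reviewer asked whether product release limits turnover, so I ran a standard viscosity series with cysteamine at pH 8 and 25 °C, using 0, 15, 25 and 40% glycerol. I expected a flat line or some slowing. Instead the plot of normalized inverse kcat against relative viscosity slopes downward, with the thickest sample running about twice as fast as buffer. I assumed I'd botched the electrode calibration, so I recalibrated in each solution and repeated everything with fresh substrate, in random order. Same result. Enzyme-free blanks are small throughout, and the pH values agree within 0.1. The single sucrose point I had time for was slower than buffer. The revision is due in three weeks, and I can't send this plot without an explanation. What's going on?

Glycerol activates mouse ADO toward cysteamine, so your doubling is very likely real. It appears to shift cysteamine at the ferrous iron from thiolate-only binding to productive binding through both thiolate and amine. That can mask any viscous slowing, so this series cannot answer the reviewer. Also check that your calibrations used each solution's actual oxygen solubility, since assuming the buffer value inflates rates in glycerol, and confirm the gain by measuring hypotaurine against glycerol-matched standards.

Run a full sucrose series and a trehalose series at matched, measured viscosities, using glycerol-free enzyme. Confirm cysteamine saturation and control oxygen carefully, because air does not saturate ADO and kcat is only apparent. Alongside, vary glycerol while holding viscosity constant with sucrose. Rates that still rise would confirm a solvent effect.

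Matching sugar slopes near zero argue against limiting product release, while slopes near one support it and intermediate values suggest partial limitation. Sucrose may also inhibit ADO beyond its viscosity effect, so if the sugars disagree or slopes exceed one, tell the reviewer the test is inconclusive. Either way, report glycerol separately as an activator.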